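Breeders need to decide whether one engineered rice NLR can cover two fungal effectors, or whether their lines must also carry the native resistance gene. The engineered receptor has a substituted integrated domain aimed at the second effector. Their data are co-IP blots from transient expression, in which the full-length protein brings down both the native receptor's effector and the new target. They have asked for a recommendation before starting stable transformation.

The case for dropping the native gene rests on one band, obtained with a bait that still contains most of the native receptor.

Protection requires activation. A band requires only association, through the substituted domain, the retained regions or a bridging protein. A receptor that recognizes both effectors and one that has lost the original recognition can therefore give the same blot. The necessary work follows from separating these possibilities.

1. To see what the retained regions do alone, remove the domain and join its flanks. Build this before any further blots.
2. To assign each association, compare native, engineered and deleted receptors with both effectors together.
3. Because abundance affects bands, balance effectors on pilot input blots. An abundant one may need Agrobacterium at OD600 0.06 instead of 0.6, although dilution cannot substitute for the deletion.
4. Because extracts allow bridging, measure binding to the purified substituted domain by calorimetry or analytical gel filtration.
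5. Because association may be idle, score cell death with the helper NLR, including controls without effector and without helper. Try a different helper allele if the engineered receptor fires unprompted.
6. To check that the new interaction is specific, include a stable protein verified as a nonbinder in vitro. Untested interface mutants may still bind.
7. Combine the results. A gained band with direct binding and cell death supports recognition. A band surviving deletion, with neither, indicates unproductive association elsewhere.

The recommendation thus turns on activation. If the original effector fails to activate the engineered receptor, keep a source of native resistance, however dark the band. If both activate it, advance it as a candidate for dual coverage and confirm resistance in stable plants.

Evidence for residual association is sparse and qualitative, and its site and directness are unknown, so neither outcome should be assumed.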